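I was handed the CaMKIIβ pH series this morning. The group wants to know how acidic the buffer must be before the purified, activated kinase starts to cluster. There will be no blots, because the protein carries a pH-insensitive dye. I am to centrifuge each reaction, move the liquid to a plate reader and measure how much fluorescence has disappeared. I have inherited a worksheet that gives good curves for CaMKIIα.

Loss of fluorescence reports only those clusters that actually sediment, and β clusters mostly don't at the 16,000 × g that suits α. They are presumably smaller or less compact. Changing the detector won't help, so copying the worksheet could give me a flat curve despite real clustering.

I need to book the ultracentrifuge twice, at 100,000 × g and 4 °C each time. The stock gets 45 min beforehand to remove aggregates, and equal volumes of the finished reactions get 30 min. I'll read an unspun aliquot as the total, T, and take (T − S)/T as the fraction removed, where S is the supernatant signal. Resuspending a few pellets will confirm that the missing protein is there.

Free holoenzyme will sink a little too, so every run needs non-induced EGTA controls at pH 7.4. I'll report both fractions and their ratio. If the controls lose most of their signal, I'll recheck the stock and cut the time. This force isn't a proven optimum, so I'll also compare both speeds at pH 6.4 with our labeled protein.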